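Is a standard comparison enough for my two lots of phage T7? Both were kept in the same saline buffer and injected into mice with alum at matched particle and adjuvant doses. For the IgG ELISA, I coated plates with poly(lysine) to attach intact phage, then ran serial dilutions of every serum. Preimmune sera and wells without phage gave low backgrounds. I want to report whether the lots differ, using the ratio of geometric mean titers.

Best answer: Blaming a titer difference on the poly(lysine) would confuse an assay reagent with something the mice received. Reduced IgG is a concern when virus comes out of poly(lysine)/poly(glutamate) coacervates and the leftover polymers are injected with it and alum. Yours appears only on the plates, equally for both groups, so it could not have affected immunization. Go ahead as planned. Log-transform each animal's titer, calculate the difference between group means and its confidence interval, and back-transform to report the ratio between lots.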